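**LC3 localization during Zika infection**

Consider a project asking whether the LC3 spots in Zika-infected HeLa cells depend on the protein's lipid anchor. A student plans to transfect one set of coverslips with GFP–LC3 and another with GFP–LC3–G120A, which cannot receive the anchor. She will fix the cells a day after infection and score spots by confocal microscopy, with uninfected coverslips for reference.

This design will mislead her. During Zika infection, G120A stays largely diffuse in wild-type HeLa cells, making the anchor look essential. In infected ATG5 knockouts, however, both constructs form spots, although neither can be lipidated.

She should express each construct at similar levels in knockout and parental cells, subtract each group's uninfected count, and stain for p62 and a viral membrane marker to tell aggregates from recruitment. If both constructs reach the marked membranes in the knockout, she should report that LC3 can get there without its anchor.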